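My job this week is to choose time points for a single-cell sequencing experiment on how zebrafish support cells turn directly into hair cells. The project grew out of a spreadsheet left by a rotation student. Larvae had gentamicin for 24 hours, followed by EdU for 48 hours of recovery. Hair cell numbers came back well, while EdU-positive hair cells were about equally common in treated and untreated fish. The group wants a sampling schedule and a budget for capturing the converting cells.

Before pricing anything, I need to know that direct conversion is happening. Our only argument is the lack of extra EdU, and the label went in a day after injury began. Proliferation peaks around 12 to 21 hours after acute damage. Precursors that finished S phase in the gentamicin would yield unlabeled hair cells, while normal growth would label the controls. Ordinary division could produce this very spreadsheet.

So I will first give 4-day larvae 200 µM gentamicin and 500 µM EdU together for 24 hours, with siblings in EdU alone. I will fix some at washout, chase the rest in plain medium for 48 hours, and count EdU-positive hair cells in matched neuromasts, averaged per larva. Final totals minus the washout mean will give me regrowth independently.

My explanation is an inference with little direct evidence, so I will include groups labeled after washout and across both periods.

If early labeling reveals a clear excess, the sequencing should target dividing precursors, with samples taken during exposure. Conversion deserves a budget only if many new cells stay unlabeled even with continuous EdU.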